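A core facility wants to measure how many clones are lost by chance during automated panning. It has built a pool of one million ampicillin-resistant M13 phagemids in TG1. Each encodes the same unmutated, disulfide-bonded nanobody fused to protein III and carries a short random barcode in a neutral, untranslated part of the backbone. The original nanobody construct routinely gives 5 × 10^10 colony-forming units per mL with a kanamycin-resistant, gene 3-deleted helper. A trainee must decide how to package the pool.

**Question 1. The usual approach is to superinfect the culture with helper, but a library can then yield several logs less than its parent. Does that flaw matter here?**

It does not. The concern arises when a pool encodes protein variants that may harm the host, such as heavily randomized disulfide-bonded domains. One unproven explanation is that released phagemids carry harmful variants into other producers through F pili. Affected pools are instead purified as plasmids and electroporated into F-negative cells that already hold the helper genome. Here, every clone makes the same protein, which is known to package well. The barcodes create no protein variants, so ordinary superinfection is appropriate.

**Question 2. What should the trainee do at the bench?**

1. Inoculate at least 100 million cells into medium with ampicillin and glucose, starting at an OD600 of about 0.05.
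2. Grow at 37°C to an OD600 near 0.5, when the cells bear pili and are readily infected.
3. Add 10 to 20 infectious helper particles per cell. Incubate at 37°C for 30 minutes standing and 30 minutes shaking.
4. Pellet the cells and resuspend them in glucose-free medium with ampicillin and kanamycin to select for both genomes.
5. Grow overnight under the conditions used for the original construct.
6. Spin out the cells and titer the supernatant on TG1, counting ampicillin-resistant colonies.

**Question 3. How can the trainee tell whether the batch is sufficient?**

Average copies per clone equal titer × volume / number of clones. If the pool matches the original construct, 0.1 mL supplies 5,000 copies per barcode, so buffered, blocked supernatant can be used without concentration. The trainee should also sequence the barcodes before and after packaging, so that any losses during production are not attributed to panning.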